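A crystallographic screen full of hits seems to promise a protein that binds many compounds. Yet the software flags any density unlike the average crystal's, and an enzyme lacking its cofactor may have loose loops that vary from crystal to crystal. Most of the hits may contain no compound.

Daily imaging of young mouse cortex can mislead too. Fluorescent spots at presynaptic sites wander, and each one that relocates is entered as a disappearance and a birth, exaggerating turnover. The mechanisms differ, but both analyses promote an ordinary mismatch to an event.

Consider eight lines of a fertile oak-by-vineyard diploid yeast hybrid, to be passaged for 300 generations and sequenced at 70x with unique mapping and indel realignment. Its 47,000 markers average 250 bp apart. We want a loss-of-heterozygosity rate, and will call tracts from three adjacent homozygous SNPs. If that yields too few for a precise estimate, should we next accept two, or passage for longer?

Relaxing the rule would admit weaker exceptions from a large pool of normal sites, where errors can outnumber real changes. A cluster of miscalled markers, like a shifted loop or a wandering spot, would be logged as biology. The rate would appear more precise while drifting upward.

Indeed, three is already too permissive. At this depth and with this processing, tracts of fewer than ten SNPs can be false, most often those of two or three, probably through diploid genotyping error. Although keeping large spots does not rescue the imaging, keeping well-supported tracts does help here.

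Require ten markers, about 2 kb in this hybrid, unless a tract has independent confirmation. Sequence all four spores of a tetrad from several lines, and tabulate by SNP count the tracts that fail to segregate 4:0. Adopt the lowest cutoff that removes them all. If too few events remain, passage for longer and keep that cutoff.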